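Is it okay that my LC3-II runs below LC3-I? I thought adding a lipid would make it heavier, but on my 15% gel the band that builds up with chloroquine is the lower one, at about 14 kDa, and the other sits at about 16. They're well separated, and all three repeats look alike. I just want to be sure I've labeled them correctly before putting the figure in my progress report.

Yes, your labels are correct. LC3-I is the upper band at about 16 kDa, and LC3-II is the lower one at about 14 kDa. The added lipid does make LC3-II slightly heavier, but it also makes it more hydrophobic, which is thought to explain why it runs faster in SDS gels. The buildup of the lower band with chloroquine is just what you'd expect when lysosomal degradation is blocked.

For the report, describe the sizes as apparent molecular weights and give the chloroquine concentration and treatment time in the legend. If you quantify the bands, normalize LC3-II to your loading control rather than to LC3-I, since antibodies detect the two forms unequally. With clear separation and three matching repeats, the figure is ready to go in.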